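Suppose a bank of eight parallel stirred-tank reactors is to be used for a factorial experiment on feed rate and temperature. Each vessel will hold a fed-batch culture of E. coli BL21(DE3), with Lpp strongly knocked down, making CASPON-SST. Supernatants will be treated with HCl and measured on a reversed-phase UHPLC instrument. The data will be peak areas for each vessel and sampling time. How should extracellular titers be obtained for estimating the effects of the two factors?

Let C be the extracellular concentration, r the fraction of cell-made peptide that reaches the detector, and k the response per unit concentration. After correction for dilution, peak area is A = krC. Standards determine k, so the reported titer is rC.

In stirred tanks with strong knockdown, r is often close to zero, and a faster instrument cannot restore material lost in preparation. Nor can r be assumed equal across vessels. Spiking adds a separate signal from free standard, which leaves r undetermined.

We therefore need a measurement that bypasses the preparation. Heat unacidified, unfiltered supernatant in SDS sample buffer and run dilutions on a 10–20% Tricine gel. A lane containing V microliters of original supernatant holds m = CV micrograms of peptide. Obtain m from the intact Coomassie-stained band, within the linear range of purified standards, after checking a same-age uninduced knockdown control for comigrating proteins. Then C = m/V in g/L.

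The ratio of chromatographic titer to gel titer estimates r. Fit the factorial model to gel titers, and switch only when that ratio is about one across conditions in early, middle and late samples.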